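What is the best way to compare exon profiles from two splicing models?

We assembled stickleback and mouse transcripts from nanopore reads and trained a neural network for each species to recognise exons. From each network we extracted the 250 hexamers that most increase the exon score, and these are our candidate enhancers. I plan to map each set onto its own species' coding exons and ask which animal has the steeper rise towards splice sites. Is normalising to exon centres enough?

No. Each network may have learned quirks of its training data, so you would be changing the motif set and the species together. Normalising adjusts the overall match rate but cannot rescue motifs with the wrong positional trend. The zebrafish RESCUE-ESE list shows the danger, being mostly C-rich and favouring amino acids avoided at boundaries that otherwise resemble mammalian ones. Test your sets before mapping them.

1. Separate shared hexamers from those unique to one network. Compare each group's composition with coding sequence and verified enhancers, which are often A-rich and C-poor.

2. Build a reference that uses no motifs. Trim internal exons to whole codons and halve them so nothing counts twice. At each end, regress amino acid frequency on distance across codons 2 to 34. Split leucine, arginine and serine into twofold and fourfold blocks, making 23 groups. A negative slope means boundary preference.

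3. Count each group's codons in all frames of your hexamers. Repeat on many equally sized random sets drawn at genomic codon frequencies, and score each group as (observed − expected) / standard deviation.

4. Rank-correlate scores with slopes. This is the decisive check, and the sign should be negative.

5. Correlate stickleback slopes with mouse slopes. If they agree while one set has odd composition and a positive sign in step 4, suspect that set.

In that case, scan both animals with the shared motifs and also with the human RESCUE-ESE list, after putting each through steps 3 and 4. Such substitutes are unproven in fish, and you should not borrow mammalian motifs if the boundary trends themselves differ or are nearly absent.

Finally, calculate matches per hexamer window and compare each flank with the core, distrusting differences that depend on the set. Report suspect motifs separately, as some could be real enhancers at weak splice sites. Passing these checks does not prove function, because boundary trends have other causes too.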